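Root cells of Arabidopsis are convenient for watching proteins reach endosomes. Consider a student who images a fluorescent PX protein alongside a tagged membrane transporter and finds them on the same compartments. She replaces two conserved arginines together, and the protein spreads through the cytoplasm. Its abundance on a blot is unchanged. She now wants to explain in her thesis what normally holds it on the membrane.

Such an image establishes only that targeting needs an intact domain, since neighbouring basic residues can do different jobs. Mammalian TKS5 illustrates this. R42A lacks detectable phosphoinositide binding yet mostly stays on endosomes, whereas R93A still binds lipid but loses its association with MT1-MMP and falls off. The double mutant therefore exaggerates the role of lipid.

The essential step is to make single substitutions and test each for both lipid binding and partner co-immunoprecipitation, using the whole protein and the domain alone. Count the marker transporter among the candidates. Choose mutants defective in just one activity, and measure their intensity within segmented endosomes at matched protein and partner levels.

Next, seek independent agreement. Deplete the lipid acutely while imaging wild type, and remove the partner's cytosolic tail in plants lacking the native partner. If these results and the mutants implicate both inputs, conclude that both contribute.

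Residue roles must be established afresh for a plant domain, and they may prove inseparable. Co-immunoprecipitation also leaves open whether the contact is direct.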